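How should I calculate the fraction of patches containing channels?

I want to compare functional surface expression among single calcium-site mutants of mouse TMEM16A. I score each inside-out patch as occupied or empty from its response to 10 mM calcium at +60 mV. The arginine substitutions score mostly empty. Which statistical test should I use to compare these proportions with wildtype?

Most people would reach for Fisher's exact test, but your "empty" patches may hold channels that calcium no longer activates. Strontium would miss them too. Score with the ion least sensitive to the mutations, however poor it looks on wildtype. Here that is cadmium, which normally takes a thousandfold higher concentration than calcium but still opens arginine mutants, without any engineered cysteine. Record again, following calcium with chelator-free 10 mM CdCl₂. Count reversible responses absent from untransfected controls as occupied, label the others undetermined, and then compare detection rates.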